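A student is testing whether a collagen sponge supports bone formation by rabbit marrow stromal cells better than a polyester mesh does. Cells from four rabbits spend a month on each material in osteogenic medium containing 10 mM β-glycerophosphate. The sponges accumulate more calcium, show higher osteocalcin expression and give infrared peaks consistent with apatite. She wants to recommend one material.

**Why might this comparison mislead?** Phosphate liberated from β-glycerophosphate varies with animal, culture maturity and feeding, and itself shifts osteocalcin.

**What should she use instead?** She should start with 3 mM sodium phosphate, pH 7.4. Findings from human monolayers are inconsistent between labs, so she must retitrate and check spent-medium phosphate.

**How should she judge the deposits?** She should acid-extract Tris-washed constructs, measure calcium with o-cresolphthalein complexone and phosphate with malachite green, and divide the molar amounts. Ca:P substantially below 1.63 signals probable precipitation, even with apatite-like peaks.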